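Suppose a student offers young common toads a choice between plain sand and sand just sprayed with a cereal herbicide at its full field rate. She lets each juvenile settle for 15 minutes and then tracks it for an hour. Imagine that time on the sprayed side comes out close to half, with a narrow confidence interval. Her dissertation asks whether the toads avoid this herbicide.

**1. What may she conclude?**

She may say only that no avoidance was detected in that hour. Even after settling, these toads divide the first hour about evenly on products they avoid over a day, when their share on the treated side is typically a quarter or less. Her interval, however narrow, sets no limit on later behaviour.

**2. Which experiment would answer her question?**

After checking untreated arenas for side bias, she should film for about 24 hours, with infrared at night. Each toad's occupancy is 100 × treated time / (treated time + clean time). She should compare these values with 50% by a Wilcoxon signed-rank test. The herbicide may or may not prove to be avoided.

**3. How should she keep the workload down?**

She should read fewer frames. A position every 15 or 60 minutes gives a group mean within about a percentage point of continuous tracking, though marginal effects can lose significance. She should therefore rerun the test for a whole day and score it at intervals.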